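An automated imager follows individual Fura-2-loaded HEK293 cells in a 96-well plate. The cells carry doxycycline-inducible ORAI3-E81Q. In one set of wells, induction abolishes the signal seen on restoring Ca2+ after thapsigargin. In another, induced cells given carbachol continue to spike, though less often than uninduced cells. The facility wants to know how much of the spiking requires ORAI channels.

Begin with the cell's calcium balance. Each spike releases stored Ca2+, much of which is recaptured, while an amount q is extruded. With mean influx J and spike frequency f, and ignoring losses between spikes, total cell calcium C follows:

dC/dt = J − fq.

Sustained spiking therefore requires only that J match fq.

The add-back signal has a different requirement. Influx must raise cytosolic Ca2+ visibly against buffering and extrusion. Call the smallest detectable influx D. A flat trace establishes J < D, which leaves room for:

fq ≤ J < D.

In that range, a pore mutant erases the add-back while spiking continues. This hidden flux is inferred rather than measured, and outcomes depend on the mutant and cell type. ORAI1-E106Q, for example, can spare HEK293 oscillations yet largely stop those of HSG cells.

The plate thus needs wells where J is effectively zero. Image uninduced, induced and ORAI triple-knockout cells with carbachol in 2 mM Ca2+, with and without 5 µM Gd3+. Compare oscillating, plateau and nonresponding fractions, along with frequency. Spiking that Gd3+ removes from induced cells probably depended on residual entry.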